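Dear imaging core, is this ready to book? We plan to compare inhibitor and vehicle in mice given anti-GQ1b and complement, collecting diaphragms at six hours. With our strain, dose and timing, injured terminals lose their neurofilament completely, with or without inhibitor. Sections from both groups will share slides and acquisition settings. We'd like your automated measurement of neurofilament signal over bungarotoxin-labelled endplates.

Thanks for the details. Staining variation is what most people would query, but shared slides and settings deal with that.

We also look twice whenever a label represents something that may have been destroyed, because its remains can be counted as survivors. In PET tracking, metal released by dead cells keeps registering as though they were still circulating. The nerve terminal version occurs after anti-GM1, when neurofilament can break into pieces that still stain, making injured terminals look preserved.

That error requires stainable material to stay behind. Under your conditions injury clears it in both groups, so a fall in signal does reflect damage.

Go ahead and book. We'll outline at least 100 endplates per animal from the bungarotoxin channel, measure the neurofilament signal over them, and return one mean per mouse for your comparison.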